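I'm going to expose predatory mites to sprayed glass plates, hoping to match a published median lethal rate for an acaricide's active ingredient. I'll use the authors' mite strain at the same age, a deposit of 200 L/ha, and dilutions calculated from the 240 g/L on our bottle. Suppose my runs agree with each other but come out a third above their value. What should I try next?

Most people would suspect a more tolerant strain, but you are using the same one. Look instead at what your runs share and theirs didn't, which is a single container. Repetition faithfully reproduces anything unusual about a lot. In cell culture, one lot of the inhibitor antimycin A can halt growth that other lots hardly affect, for reasons still unknown.

If your bottle held 180 g/L, every dose would be a quarter short, and the apparent lethal rate a third too high. You would understate the hazard to the mites.

That is only a suspicion about your bottle, but commercial pesticides can be that far off label. Before another run, get three well-mixed portions assayed by validated chromatography. Remake the dilutions accordingly, analyse each as you load it, and weigh the deposit promptly. Then refit using g/L found × L/ha deposited, and check whether the published rates were measured or nominal.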